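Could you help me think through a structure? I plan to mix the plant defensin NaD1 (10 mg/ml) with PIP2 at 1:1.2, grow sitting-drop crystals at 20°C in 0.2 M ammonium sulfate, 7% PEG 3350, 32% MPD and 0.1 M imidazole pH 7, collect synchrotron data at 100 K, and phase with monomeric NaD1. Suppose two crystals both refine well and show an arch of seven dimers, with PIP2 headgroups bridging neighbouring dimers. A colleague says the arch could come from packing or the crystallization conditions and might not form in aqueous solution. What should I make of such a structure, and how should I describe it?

I would start by asking what holds the arch together. Crystallization concentrates the protein, 32% MPD changes how lipid tails are solvated, and sulfate can occupy phosphate sites. Two crystals from the same condition share those influences, so their agreement cannot by itself answer your colleague.

For the assembly to be purely a packing artefact, though, the lattice would have to create the same ligand-bridged interface repeatedly along the arch. Incidental contacts tend to be small and varied. Anionic headgroups coordinated by basic residues from neighbouring dimers provide a specific chemical reason for association, and one that should also operate in water. MPD could favour it, but I doubt it invents it. I would confirm that omit maps show inositol rings with their phosphates, which would exclude sulfate, and compare the buried area within the arch with that between arches.

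The exact length is less secure. A repeating interface could produce shorter or longer chains, and the lattice might select seven dimers or adjust their curvature.

I would therefore treat the structure as good evidence for how PIP2 links NaD1 dimers, and expect lipid-dependent oligomers to form in solution too. I would write: "NaD1 and PIP2 crystallize as an arch of seven dimers bridged by PIP2 headgroups, suggesting a mechanism for lipid-mediated oligomerization." Crosslinking or negative-stain electron microscopy with and without PIP2, in aqueous buffer lacking MPD, would test that expectation directly. I would not claim that precisely fourteen subunits form the species in solution or on membranes without measuring it.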